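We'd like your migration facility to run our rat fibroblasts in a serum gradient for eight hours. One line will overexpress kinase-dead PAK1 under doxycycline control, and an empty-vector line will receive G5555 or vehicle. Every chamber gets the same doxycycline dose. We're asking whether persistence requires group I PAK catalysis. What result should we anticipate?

Doxycycline itself might raise eyebrows, but it is equal throughout. More relevant is that both test arms contain a catalytically dead protein with its docking sites intact. Proteins like that can hold signalling complexes together too long, adding an activity where you meant to subtract one.

Persistence may well fall in both arms. In fibroblasts, though, inactive PAK is suspected of scaffolding excess PI3K signalling, with actin waves that mask the gradient. You could thus get two matching defects without any true need for catalysis. Experience elsewhere is mixed, so we can't promise either outcome.

Please first check all arms for phospho-AKT relative to total AKT, spreading and cortactin rings. We'll then run each with and without 10 µM LY294002, added an hour ahead to inhibit PI3K, in both gradient and uniform medium. Control cells must keep their gradient response in LY294002, and co-treatment must suppress any excess signalling with PAK still blocked. Gradient-induced persistence can return under co-inhibition, so hold your conclusion until we see whether your defect remains.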